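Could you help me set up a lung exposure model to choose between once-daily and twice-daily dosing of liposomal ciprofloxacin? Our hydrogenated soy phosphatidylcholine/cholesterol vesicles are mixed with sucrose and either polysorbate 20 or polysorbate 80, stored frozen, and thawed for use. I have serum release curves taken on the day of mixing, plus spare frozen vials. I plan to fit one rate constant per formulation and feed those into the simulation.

Remeasure release after thawing before you simulate anything. Freezing crystallizes the encapsulated ciprofloxacin, roughly halving its release rate, while surfactant mainly lets a portion escape during freeze-thaw. Your present curves would probably understate the immediately available dose and empty the vesicles too quickly.

1. Inspect vials on thawing and thirty minutes later, excluding any with deposits or rising turbidity. Expect to lose the polysorbate 80 candidate, which agglomerates despite sucrose. Brij 30 is a workable replacement.
2. Promptly assay the survivors in 50% serum at 37°C, including time zero, alongside unfrozen and surfactant-free frozen controls.
3. Take the initial percentage of free drug as the burst, B. Convert each later percentage, R(t), to 100 × (R(t) − B)/(100 − B), and fit your rate constant to that curve.
4. Give the model two inputs, with B percent of the dose available immediately and the remainder released at the fitted rate.

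Then compare dosing intervals. The expected slowdown rests on limited in vitro evidence, so vary the rate and check whether your choice holds.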